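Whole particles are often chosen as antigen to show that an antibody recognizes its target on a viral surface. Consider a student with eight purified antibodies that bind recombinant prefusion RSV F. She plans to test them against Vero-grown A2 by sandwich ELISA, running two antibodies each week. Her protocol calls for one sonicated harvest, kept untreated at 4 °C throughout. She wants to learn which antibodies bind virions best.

The F protein on virions refolds spontaneously and cannot return to its prefusion shape. Sonicated A2 may start with little, and about three refrigerated days remove nearly all of it, so good antibodies would appear inactive.

She should harvest cold without sonication, choosing a time from about 60 hours after infection by comparing AM22 (prefusion) with motavizumab (total F) binding. She must then assay that day or fix promptly for 12–24 hours at room temperature. About 0.05% formaldehyde is suitable, whereas 0.01% permits decay and 0.3% nearly abolishes binding. Because these boundaries are provisional, she should confirm them with both antibodies.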